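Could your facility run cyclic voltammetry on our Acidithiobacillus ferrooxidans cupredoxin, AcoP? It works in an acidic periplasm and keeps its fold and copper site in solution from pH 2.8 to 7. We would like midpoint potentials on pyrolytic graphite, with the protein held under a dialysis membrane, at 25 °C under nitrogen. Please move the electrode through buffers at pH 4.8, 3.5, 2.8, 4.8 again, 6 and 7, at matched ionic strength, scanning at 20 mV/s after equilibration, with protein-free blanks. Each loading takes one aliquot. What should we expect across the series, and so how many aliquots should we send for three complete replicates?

Once loaded, an AcoP molecule sits in a thin film between membrane and graphite. The membrane stops it escaping during transfers while letting buffer through, so one aliquot could in principle last a whole series. But the molecules giving the signal are those contacting the electrode, and many will probably be adsorbed there throughout.

At pH 4.8, we would expect a Cu(II)/Cu(I) peak pair absent from the blank. The midpoint will probably rise towards acidic pH and fall towards neutrality, by up to about 59 mV per unit if one proton accompanies each electron. Nitrogen, matched ionic strength and equilibration take care of oxygen, salt differences and pH lag.

What does an adsorbed molecule experience while waiting at pH 3.5, and then at 2.8? Its carboxylates protonate, as do groups on the graphite, changing the contacts that hold it. It may reorient, detach or partly unfold against the surface. Each scan also reduces its copper, allowing protons to compete more effectively for the histidine ligands. Any copper released can cross the membrane and be diluted beyond recovery. Stability in solution does not establish survival under these conditions, so the peaks could fade or shift irreversibly.

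Would returning to pH 4.8 repair that? Simple protonation would reverse, but lost copper would not return, and unfolded protein could block intact molecules from the surface. Your repeat at 4.8 would reveal such damage. However, pH 6 and 7 come afterwards, so a damaged loading would cost you those points too. This is a risk rather than a certainty, but it could recur in every replicate, leaving three aliquots with no complete series.

Please send six aliquots, allowing two per replicate. We will follow your order and let the return to pH 4.8 decide. If the midpoint and peak shape recover with a comparable signal, we will continue on that loading. If they do not, we will repolish, load the second aliquot for pH 4.8, 6 and 7, and flag the acidic values as possibly reflecting altered protein.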